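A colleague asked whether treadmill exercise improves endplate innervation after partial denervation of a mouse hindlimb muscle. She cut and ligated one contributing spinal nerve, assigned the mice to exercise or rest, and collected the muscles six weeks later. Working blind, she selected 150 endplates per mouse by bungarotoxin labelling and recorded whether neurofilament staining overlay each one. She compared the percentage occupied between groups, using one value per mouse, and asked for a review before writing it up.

Her analysis is appropriate. The worry with a presence count arises when tissue is collected within hours of an insult such as antibody and complement attack. Broken neurofilament may then still sit over the endplate, and terminals must be scored for continuity to avoid counting debris as preserved nerve.

These muscles were collected six weeks after a single surgical injury. The terminals of severed axons degenerate and are cleared within days, so their remnants will not be inflating her count. Neurofilament over an endplate at this stage indicates a spared axon or a sprout, which is what she set out to measure.

She should keep 100 × occupied endplates / all sampled endplates as her outcome. Selecting by bungarotoxin, scoring blind and treating mice as replicates were all sound choices, and the images do not need rescoring. She can go ahead and report the individual values, the group difference and its confidence interval. The result should be described as anatomical innervation, since a claim about transmission or strength would need functional measurements.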